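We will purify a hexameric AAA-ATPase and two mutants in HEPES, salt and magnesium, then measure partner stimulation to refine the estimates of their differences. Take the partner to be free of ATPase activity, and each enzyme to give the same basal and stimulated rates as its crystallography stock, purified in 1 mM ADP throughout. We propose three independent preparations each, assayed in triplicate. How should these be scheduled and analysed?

Background hydrolysis by the partner is the obvious concern, but this partner contributes none. The draft also gives different variants one buffer, which can skew a comparison if they respond unequally to it. With AAA-ATPases, omitting nucleotide can make a functional mutant seem unregulated or disguise an overactive one, even after brief ATP exposure. That requires the rates to depend on purification nucleotide. Here all three proteins match their ADP-purified counterparts, so the single buffer is sound.

1. Purify all three side by side as drafted, from fresh cultures on three occasions.
2. Average the triplicates, counting each preparation as one replicate.
3. Compare mutants with that occasion's wild type, reporting both rates and their ratio with confidence intervals.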